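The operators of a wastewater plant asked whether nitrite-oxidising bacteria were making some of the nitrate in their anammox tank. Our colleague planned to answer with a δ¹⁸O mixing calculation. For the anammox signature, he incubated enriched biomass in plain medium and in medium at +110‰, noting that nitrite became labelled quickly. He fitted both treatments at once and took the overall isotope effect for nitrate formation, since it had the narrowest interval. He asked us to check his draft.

Refit the bottles one at a time and see whether that overall effect changes with water δ¹⁸O. The anammox signature is approximately ⅔δnitrite + ⅓δwater − E, where E combines the oxidation and water incorporation effects. Any error in E therefore shifts the signature by an equal amount and changes the share assigned to nitrite oxidisers.

Quick labelling points to rapid oxygen exchange between nitrite and water. Under those conditions, even a tightly constrained E can move several per mil with the label, and the draft's joint fit would conceal it. The evidence for such drift is limited, so test this biomass directly. Split each batch among unlabelled, +25, +55 and +110‰ waters in triplicate, and combine results only if all parameters stay level.

If they slope, repeat the fits at several common, fixed exchange rates. Carry any remaining spread through the mixing calculation, using near-natural water for a provisional central value. If the nitrite oxidisers' share then spans zero, tell the operators that these data cannot settle their question.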